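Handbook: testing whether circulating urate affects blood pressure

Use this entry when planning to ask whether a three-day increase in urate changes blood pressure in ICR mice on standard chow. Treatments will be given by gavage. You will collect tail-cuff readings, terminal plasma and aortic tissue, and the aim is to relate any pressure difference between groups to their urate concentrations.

1. Secure the exposure before testing its effect. In these mice, up to three days of oral potassium oxonate alone, at 1.5 g/kg twice daily, does not measurably increase plasma urate four hours after dosing. Unchanged pressure could then be misread as evidence that urate does nothing. Incomplete uricase blockade is suspected, but an earlier peak is not excluded.

2. Pilot locally, since labs disagree on this result. Give saline or oxonate for three days with matched feeding and handling. Sample about one, two, four and eight hours after the last dose. This establishes the size and timing of any rise, without explaining it.

3. Choose the regimen. An adequate rise needs no supplement. A brief one means recording within that window or changing the schedule. For little or none, pilot 1.5 g/kg inosine plus 1.5 g/kg oxonate twice daily, freshly suspended in saline at 5 mL/kg. Inosine supplies a urate precursor.

4. Include saline, oxonate-only and inosine-only arms with the combination. Either compound might affect pressure independently of urate.

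5. Collect plasma four hours after the final combined dose, and treat all samples alike so that they are comparable. Immediate dilution in ice-cold 5% perchloric acid and assay within 24 hours works, though it has not been shown to be superior.

6. Plan around 120 µM. This barely reaches the normal human range, so it cannot represent human hyperuricemia. Record pressure near sampling time, since the rise is temporary.

7. Assay the aorta before claiming exposure there. The combination raises plasma urate without raising tissue urate.

8. Examine the kidneys if you dose for longer. Oral oxonate alone, at 250 mg/kg daily for seven days, raises serum urate in Kunming mice fasted before sampling, but the accompanying kidney injury could confound pressure.

9. Start the main experiment with whichever regimen gave the exposure you need.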